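Turning an activity down seldom removes it, and a responsive system can make a lot of the leftovers. That connects two things I've been reading.

Plant cells with an estradiol-inducible gene for making auxin can produce enough of this hormone without inducer to boost their growth into callus. Using them as the baseline hides the gene's benefit. Wild-type cells are needed to expose it.

In flies, a repressor stabilised by trimethoprim is supposed to prevent neuronal gene knockdown until adulthood. At 25 °C it only partly succeeds, so early injury looks like adult decline. Plenty of flies still emerge, and it takes another test, such as first-day climbing, to see the harm.

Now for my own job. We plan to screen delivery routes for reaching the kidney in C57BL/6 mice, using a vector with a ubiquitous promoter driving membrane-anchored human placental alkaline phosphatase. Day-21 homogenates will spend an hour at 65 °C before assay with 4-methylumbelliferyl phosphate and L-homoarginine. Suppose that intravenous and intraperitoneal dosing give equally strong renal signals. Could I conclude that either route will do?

I'd be trusting heated, inhibited tissue to contribute nothing, just as others trust uninduced cells or repressed flies. My leftovers would be surviving enzyme rather than leaky transcription, but the baseline would be raised all the same. Native phosphatase would appear in both groups, so two failed deliveries could look like two successes, or a real difference could be buried.

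Mouse kidney can in fact keep high endogenous activity through this heating and inhibitor. The supposed result would therefore be probable background, neither proving nor excluding delivery. I need several vehicle-treated mice, serving as the wild-type plant cells do, and an independent test, as with the flies. For each route I'll subtract the vehicle mean from the treated mean, normalised to protein and with a confidence interval. I'll also fix half of each kidney and stain it beside a known positive. A route counts as working only when its excess over vehicle is supported by staining or reporter mRNA.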